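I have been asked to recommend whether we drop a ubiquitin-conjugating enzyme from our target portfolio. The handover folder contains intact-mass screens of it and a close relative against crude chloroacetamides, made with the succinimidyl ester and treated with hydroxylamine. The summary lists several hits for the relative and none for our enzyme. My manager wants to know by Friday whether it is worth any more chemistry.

I cannot call this enzyme unligandable until I know it was detectable. Hydroxylamine can destroy a target's signal even when its relative behaves perfectly. I'll inspect raw intensities, then run both proteins through the assay with DMSO, hydroxylamine alone, and quenched and unquenched amine-free blanks. If hydroxylamine suppresses our target, I'll rescreen without it, assuming the unquenched blank stays largely unmodified. Heavy background would mean cutting the ester or purifying. I'll need reagent-only controls, exclusion of multiple labellers, and purified retests of any hits. My recommendation must wait for readable spectra.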